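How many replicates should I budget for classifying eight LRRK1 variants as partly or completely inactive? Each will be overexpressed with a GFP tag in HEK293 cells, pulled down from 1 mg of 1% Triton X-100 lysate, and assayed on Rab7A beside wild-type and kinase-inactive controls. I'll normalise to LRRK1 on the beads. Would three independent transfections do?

Uneven expression is what most people would query, and your normalisation deals with it. But your replicate number depends on the gap between full activity and background, and you measure that gap after solubilising the enzyme. If preparation costs function while sparing yield, the gap shrinks with no warning from the loading control. Repetition doesn't restore it.

Your wild type would sit closer to the inactive control, so a variant with useful residual activity could sink into the background and be called dead.

Expect that risk with 1% Triton, which gives normal LRRK1 recovery but weak kinase activity. Disruption of an active multimer has been suggested, though never tested. Switch to 0.3% CHAPS (1% digitonin also works), which keeps activity closer to that of recombinant LRRK1, and use Triton-free washes. These detergents recover roughly half as much cellular Rab7A, so Triton is still a good choice for any companion lysate blots.

There isn't enough evidence to predict your gain exactly. Pilot wild-type and inactive LRRK1 in both Triton and CHAPS, with a recombinant benchmark, and then set your replicate number from the gap and scatter you get in CHAPS.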